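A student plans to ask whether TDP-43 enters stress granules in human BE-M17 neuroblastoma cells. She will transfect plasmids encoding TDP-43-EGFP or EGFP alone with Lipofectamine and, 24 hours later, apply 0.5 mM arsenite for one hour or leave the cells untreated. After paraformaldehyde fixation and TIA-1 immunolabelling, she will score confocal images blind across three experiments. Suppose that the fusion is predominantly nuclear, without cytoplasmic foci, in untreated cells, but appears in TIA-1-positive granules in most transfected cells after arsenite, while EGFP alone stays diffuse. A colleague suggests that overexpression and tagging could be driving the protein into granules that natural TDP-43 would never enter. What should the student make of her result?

I can see why the colleague asks. TDP-43 binds RNA and has a low-complexity domain that promotes condensation, so excess protein can form assemblies, and transfection can itself stress cells. If that were the main driver, though, I would expect some cytoplasmic foci before arsenite, particularly in bright cells. Instead the fusion is nuclear, as it should be, and enters TIA-1-positive structures only after stress. EGFP alone stays diffuse, so the tag is not sufficient to carry a protein there.

That leaves a subtler possibility, in which excess fusion protein enters granules that arsenite has made while the natural protein stays out entirely. Her controls do not strictly exclude this. But it would require native TDP-43 to lack an ability that it is well equipped for, since it shuttles through the cytoplasm and binds messenger RNAs and granule proteins. Endogenous TDP-43 is also an established stress granule component, although its recruitment varies with cell type and stress. I think overexpression could well make the granules brighter and raise the fraction of cells scored positive, but it is unlikely to have invented the behaviour.

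I also wonder whether TIA-1 fluorescence could leak into the green channel and mimic recruitment. The arsenite-treated EGFP cells answer that, because they carry the same stain and show no green foci at matched settings.

So I would take the result as good evidence that TDP-43 is recruited to arsenite-induced stress granules in BE-M17 cells, stating that it was measured with an EGFP fusion. She should not present the percentage of positive cells as the endogenous frequency. Staining untransfected cells for TDP-43 would supply that figure, probably with fainter granules beside a bright nucleus, but her qualitative conclusion is reasonable as it stands.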